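An immunologist naturally assumes that an antibody decides where its cargo goes. Yet a short peptide coupled to one can itself stick to mouse dendritic cells, through an unknown partner, so that cells without the antibody's target are stained too. More generally, something added as a passenger can contribute binding that gets credited to its carrier.

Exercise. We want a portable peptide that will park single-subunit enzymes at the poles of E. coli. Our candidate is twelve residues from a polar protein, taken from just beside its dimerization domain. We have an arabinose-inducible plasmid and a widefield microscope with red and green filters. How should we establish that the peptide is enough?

Solution. Seeing the peptide means attaching something, and whatever we attach may bring contacts of its own. Here the peptide is the carrier and the fluorescent protein is the passenger. With mCherry, the extra contact is apparently between tags, which could pair weakly binding peptides as the deleted domain did. The anchor would pass inspection and then fail on an enzyme. Unlike the antibody's cargo, this tag needn't bind the target, so tag-only and point-mutant controls can both be diffuse.

Therefore vary pairing deliberately. Fuse the peptide to strictly monomeric superfolder GFP (V206K) and to two dimerizing versions (V206A and N149Y), with identical linkers and similar expression. Include the free tags, and score about 100 cells in each of three cultures. If only the dimerizing fusions form foci, plan to give the anchor a leucine zipper, and check that this rescues the monomeric fusion.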